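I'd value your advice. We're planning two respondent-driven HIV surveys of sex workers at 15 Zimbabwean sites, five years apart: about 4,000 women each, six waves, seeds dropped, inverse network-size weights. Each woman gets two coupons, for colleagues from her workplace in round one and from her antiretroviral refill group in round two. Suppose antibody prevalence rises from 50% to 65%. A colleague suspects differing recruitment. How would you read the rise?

I start with who can receive a coupon. Workplace colleagues may have either HIV status, but members of an antiretroviral refill group are there because they have HIV, and they remain antibody-positive on treatment. Round two therefore recruits on the very outcome being measured.

How much of that would explain the rise? If true prevalence stayed at 50% and a fraction f of recruits came through refill groups, with the rest recruited as before, I would see roughly 50% + f × 50%. Reaching 65% takes only about 30% of recruits. In fact, strict adherence would give nearly 100% from the first wave, and chains would stop at any woman without a group. So 65% tells me that many coupons must have gone elsewhere, or that the groups include HIV-negative women, perhaps collecting prophylaxis.

Could the analysis rescue this? Six waves and dropping seeds reduce dependence on the starting women, but this selection is renewed at every wave. Inverse network-size weights adjust for being well connected, and cannot restore women who had no route into the sample. Sampling error, roughly two to three points per survey, is small beside a potential bias of up to 50.

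A real rise is still possible. Ignoring deaths and turnover, it would require 30% of negative women to become infected over five years, or roughly 7% annually. That is conceivable in this population, but the design cannot separate it from recruitment bias, which could even conceal a fall.

I would side with your colleague and would not report the 15 points as a population increase, since the recruitment change could easily produce all of it. As you are still planning, use the same workplace coupon rule, eligibility criteria and network-size question in both rounds, and record recruiter relationships and treatment status. If refill-group recruitment goes ahead, treat it as a separate survey of women in care.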